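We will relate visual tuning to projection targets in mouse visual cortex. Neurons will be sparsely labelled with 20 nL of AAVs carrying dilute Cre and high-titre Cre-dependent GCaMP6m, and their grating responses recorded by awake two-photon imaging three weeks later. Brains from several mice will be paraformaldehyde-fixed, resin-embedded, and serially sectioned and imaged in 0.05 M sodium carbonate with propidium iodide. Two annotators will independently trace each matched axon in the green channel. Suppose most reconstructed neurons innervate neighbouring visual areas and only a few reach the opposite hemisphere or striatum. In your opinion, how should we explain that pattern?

The first question is whether distant branches are really uncommon or simply disappear during processing. GCaMP is dim without calcium, and resin embedding quenches GFP-family fluorescence, so faint axons could in principle be lost. However, much of that quenching is reversible protonation of the chromophore. The carbonate bath, at roughly pH 11, deprotonates it at the block face and restores fluorescence, with little need for calcium at that pH. Propidium iodide supplies anatomical landmarks in a separate, red channel.

The labelling also suits long-range tracing. Dilute Cre limits the number of labelled cells, while the high-titre reporter keeps each one bright, and three weeks is a reasonable time for axons to fill. Sparse labelling and independent annotation reduce tracing errors. Some fine terminal branches may be missed, but there is no particular reason to expect wholesale loss of the main axons entering the callosum or striatum.

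Next, consider which neurons enter the dataset. Each must first be recorded by two-photon imaging, which ordinarily favours the upper few hundred micrometres of cortex, so most will probably lie in layer 2/3. These pyramidal cells chiefly supply other cortical areas, often branching to several nearby visual areas. Callosal neurons are a minority, concentrated near the lateral border of V1 where the vertical meridian is represented. Striatal input comes more heavily from layer 5, with a smaller contribution from superficial cells. Reporting soma depth and position will let readers place the sample, and the few distant projectors will support only tentative comparisons of tuning.

I would explain the pattern as the normal anatomy of the sampled, mainly superficial neurons. Most distribute visual information to neighbouring visual areas, while a small subset also reaches the opposite hemisphere or striatum.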